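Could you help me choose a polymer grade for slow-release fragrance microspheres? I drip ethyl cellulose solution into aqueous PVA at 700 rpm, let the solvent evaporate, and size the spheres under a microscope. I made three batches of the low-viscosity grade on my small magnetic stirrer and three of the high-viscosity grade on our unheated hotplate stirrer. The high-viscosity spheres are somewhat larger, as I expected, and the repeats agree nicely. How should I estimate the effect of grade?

You need more batches first, because grade and stirrer changed together. Two stirrer models showing the same speed can make particles that differ in mean diameter by about a third. Your repeats would agree even then, since each set shares one machine's bias. It is also unsafe to reason that size goes roughly as 1/rpm and the dials could hardly be that far off. Motor behavior, magnetic coupling and plate design may all change the agitation the liquid receives.

1. Pick one stirrer for the comparison, and keep the same beaker, bar and needle. Bar length and needle bore can affect size too.
2. Make the low-viscosity grade your reference, with three independent batches and at least 200 measured spheres. Remake it after any equipment change.
3. Most importantly, make three batches of the high-viscosity grade on your small stirrer. Comparing these with the reference gives you the effect of grade on that machine.
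4. If you want to keep using both machines, also make the low-viscosity grade on the hotplate. Enter one mean per batch and fit log(mean diameter) = grade + stirrer + grade × stirrer.
5. Look for the grade effect on each machine. Give two estimates if its size depends on the machine.
6. Until then, report your diameters with a statement that both grade and stirrer differed, however sensible the trend looks.
7. Once the equipment is settled, approach your target size through speed and polymer concentration. Then try several PVA levels and examine the surfaces, since too little surfactant can leave large, rough spheres.

The evidence for the size of this bias is narrow, comes from another polymer, and does not establish a cause. You cannot subtract a third or assume that hotplates make bigger spheres. The extra batches will show what happens at your speed and viscosity.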